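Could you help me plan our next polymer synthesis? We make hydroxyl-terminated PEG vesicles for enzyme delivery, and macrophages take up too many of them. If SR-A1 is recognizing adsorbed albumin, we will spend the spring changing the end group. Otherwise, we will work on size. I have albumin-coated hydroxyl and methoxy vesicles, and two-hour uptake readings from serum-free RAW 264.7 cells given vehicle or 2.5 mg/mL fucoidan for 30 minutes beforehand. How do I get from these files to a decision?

First, measure how fucoidan changes uptake of the same vesicles with no albumin on them. Under your conditions, expect it to go up for both end groups. Your coated readings may therefore contain a boost and a blockade pulling in opposite directions, and a small net change could send you to work on size when the surface is responsible.

Set up four arms per end group: uncoated with vehicle, uncoated with fucoidan, coated with vehicle and coated with fucoidan. Use washed cells without serum, which would otherwise coat your controls. Include a dose series reaching saturation for coated and uncoated vesicles alike, because inhibition may emerge only at the top. Repeat with independent cultures.

For each culture, remove the corresponding cell-only background from every median, then divide the fucoidan value by the vehicle value to obtain R. Fit log fluorescence against coating, fucoidan and their interaction, accounting for culture. The interaction tests whether albumin changes the response. You can also report R(coated)/R(uncoated), but do not convert it into a receptor percentage, as the boost may differ between the two forms.

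If uncoated uptake climbs and coated uptake drops, you have support for changing the end group. If uncoated uptake climbs and coated uptake holds steady, keep that option open, since blockade may be masked. If they climb together by similar factors, this assay gives you no reason to blame albumin recognition.

Before ordering reagents, verify that the dose leaves viability and surface SR-A1 intact, and test the receptor directly with an antibody or knockdown. Use zeta potential to look for charge shielding and circular dichroism to assess the adsorbed albumin. Hydroxyl ends can unfold it more than methoxy ends despite being more polar.

The boost is unexplained and rests on narrow evidence, so let your own uncoated arms establish its size.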